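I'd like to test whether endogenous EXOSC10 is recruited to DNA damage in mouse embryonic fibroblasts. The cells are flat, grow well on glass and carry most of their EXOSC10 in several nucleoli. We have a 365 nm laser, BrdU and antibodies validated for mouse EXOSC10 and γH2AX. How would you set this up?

You'll be hunting for a thin line among dense deposits of the same protein. Such deposits outshine weaker signals and probably keep the mobile supply small. Nucleoli make EXOSC10 stripes hard to see in HeLa cells, and I suspect yours will too, which could be mistaken for a species difference.

Plan to shift the protein into the nucleoplasm before irradiating. In HeLa, one hour of 40 nM actinomycin D does this by inhibiting RNA polymerase I. Your cells need their own titration, so start around there and take the lowest dose that dims nucleoli and brightens the nucleoplasm. Overshooting inhibits polymerase II and impairs recruitment, so confirm that nucleoplasmic ethynyl uridine labelling continues. Check γH2AX with the drug alone as well.

Then sensitize overnight with 10 µM BrdU, give your chosen dose for an hour, irradiate alongside a drug-free dish, and fix for co-staining at 30 minutes.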